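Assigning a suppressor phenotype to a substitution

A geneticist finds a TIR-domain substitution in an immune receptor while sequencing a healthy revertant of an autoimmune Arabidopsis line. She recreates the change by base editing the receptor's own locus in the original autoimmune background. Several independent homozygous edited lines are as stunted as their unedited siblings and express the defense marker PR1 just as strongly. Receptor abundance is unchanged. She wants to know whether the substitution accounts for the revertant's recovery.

A quick verdict of "still functional" can wrongly clear a damaged TIR allele when the receptor and its partner are overexpressed in tobacco. Such results call for testing the autoactive TIR fragment alone. Here, however, the change sits at the native locus, and the readout is the very autoimmunity that was suppressed. No transient assay stands between the allele and its phenotype, so the ordinary reading holds. The substitution is insufficient to explain recovery, and she should backcross the revertant and map the responsible mutation.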